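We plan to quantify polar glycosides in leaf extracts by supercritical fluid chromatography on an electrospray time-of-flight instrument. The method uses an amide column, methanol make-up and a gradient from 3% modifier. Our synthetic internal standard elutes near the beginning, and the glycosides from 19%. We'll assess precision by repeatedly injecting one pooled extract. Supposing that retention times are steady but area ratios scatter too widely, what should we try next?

Most people would blame uneven extraction, but repeated injections of one extract cannot differ in recovery.

I would look at the fact that your yardstick is read in one environment and your analytes in another. Division cancels only the disturbances that both experience, and adds any that strike the yardstick alone. Virologists meet this when they divide cell-entry signals by that of a supposedly universal control envelope protein. Some cells resist the control, probably by blocking its particular route, and every other score is inflated.

Your standard alone leaves the column in nearly pure CO2. With polar metabolite methods, such peaks can have erratic areas despite make-up flow and reproducible retention, probably through spray pulsing. Each dip would make all your glycosides read high, and each surge low, so you might abandon a good separation. The effect varies with column and may vary with interface, so on your equipment it is only a suspicion.

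To test it, raise the start to about 15%, a few points below the first glycoside, making sure that your 19% allows for gradient delay. Inject the pool six times at each start, and compare relative standard deviations for the standard, the analytes and their ratios. If I'm right, the standard should be the noisy peak at 3% and settle at 15%. Confirm that it clears the solvent front and that the glycosides stay resolved. If it is unretained, or division still adds scatter, replace it with one eluting among the glycosides.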